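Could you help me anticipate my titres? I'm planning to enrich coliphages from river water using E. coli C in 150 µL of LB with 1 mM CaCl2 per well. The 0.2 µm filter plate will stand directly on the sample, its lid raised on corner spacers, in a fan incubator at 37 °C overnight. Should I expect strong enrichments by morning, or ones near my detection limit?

What catches my attention is moving air above a shallow liquid that connects to a larger one through pores. That looks like a wick, with losses at the top pulling fresh material from below. It only behaves as one if the supply keeps pace, however. Otherwise the upper volume just gets smaller.

With these plates, the supply can't be counted on. Even an ordinary loose lid lets wells lose liquid, probably because it evaporates, drains towards the reservoir, or does both, and your spacers prevent neither. You might hope that shrinkage would concentrate the phages, but broth titres actually come out lower than in closed wells. I can't give a number for an unknown river. Expect less than it could yield, with weak enrichments at risk of being missed.

Take out the spacers and seal each well with adhesive PCR film. You give up no useful transport, since even host-free sealed wells can reach roughly the reservoir's phage concentration, and your E. coli will support enrichment with the air restricted. Rub the film down on every rim while keeping the membranes free of pressure. Put the plate and river water in a lidded tray, run Parafilm around the seam, and confirm next morning that the wells still hold about 150 µL.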